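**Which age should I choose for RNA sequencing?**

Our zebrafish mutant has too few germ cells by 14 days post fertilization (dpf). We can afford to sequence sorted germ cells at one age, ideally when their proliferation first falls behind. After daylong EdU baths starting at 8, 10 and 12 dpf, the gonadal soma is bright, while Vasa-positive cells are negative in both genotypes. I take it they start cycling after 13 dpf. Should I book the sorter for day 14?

**Best answer**

Choosing day 14 from these images could have you sequencing the aftermath of a defect that began days earlier. Larval germ cells can multiply without labeling in an EdU bath. Poor incorporation is suspected but unproven, and bright soma only shows that the assay worked in soma.

Find your window with phospho-histone H3 (pHH3), which requires no uptake.

1. Collect closely staged mutants and siblings at 8, 10, 12 and 14 dpf. Fix overnight in 4% paraformaldehyde at 4°C, then hold in methanol at −20°C for at least 16 hours.
2. Rehydrate, bleach if necessary in 3% H2O2 with 0.5% KOH for 10–15 minutes, and digest with proteinase K.
3. Block for an hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
4. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C.
5. Develop pHH3 with an HRP secondary and fluorescent tyramide. Add a fluorescent secondary for Vasa at 1:500, plus DAPI. Settle digestion, antibody concentration and tyramide time beforehand on spare wild types against a no-primary control.
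6. Image entire gonads at steps of 5 µm or less. Count each germ cell once, accepting nucleus-wide pHH3 as positive. Requiring metaphase or anaphase figures would discard this prophase signal.
7. Calculate 100 × positive germ cells / all germ cells per gonad.

Amplified and scored this way, roughly half of wild-type germ cells may be positive around 10 dpf, enough to reveal a deficit. The index may include G2 cells, so it gives no division rate.

Sequence at the earliest age when the index reproducibly differs. Total germ cell counts should support the difference, perhaps two days later, and TUNEL will help you assess cell death.

Experience with EdU varies between labs, so count the germ cells in your existing wild-type stacks. Rising numbers without labeling would confirm that the assay failed.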